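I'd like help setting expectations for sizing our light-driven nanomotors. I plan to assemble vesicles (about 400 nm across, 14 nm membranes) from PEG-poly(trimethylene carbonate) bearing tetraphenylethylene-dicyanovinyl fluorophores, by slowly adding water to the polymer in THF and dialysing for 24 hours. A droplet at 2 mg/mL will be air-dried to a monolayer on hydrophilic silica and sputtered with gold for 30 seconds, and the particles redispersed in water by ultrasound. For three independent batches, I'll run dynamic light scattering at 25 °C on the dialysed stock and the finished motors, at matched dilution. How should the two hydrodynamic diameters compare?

The gold itself should add little. Thirty seconds of sputtering typically deposits roughly 5–15 nm, depending on the instrument, and covers only the exposed side. That changes a 400 nm diameter by a few percent, similar to ordinary variation between DLS preparations.

Drying is the more serious question, since hollow vesicles can collapse or fuse. Changing the answer would require much of the recovered population to remain flattened, fragmented or joined. However, a 14 nm membrane bearing bulky aromatic groups should be much tougher than a lipid bilayer, and dialysis removes the plasticising THF. The PEG corona and hydrophilic support favour rehydration and release, while modest denting changes diffusion little. Monolayer deposition also limits clumping, and brief ultrasound should separate most loose contacts.

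Propulsion by the DLS laser could make the motors appear smaller, but a typical red beam of a few milliwatts is unlikely to produce motion that competes with diffusion over millisecond correlation times.

The two hydrodynamic diameters should therefore be similar, both around 400 nm, with the motors perhaps up to a few tens of nanometres larger and somewhat more polydisperse. A large shift would suggest aggregation or damage, and unchanged size would not mean that coating had failed.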